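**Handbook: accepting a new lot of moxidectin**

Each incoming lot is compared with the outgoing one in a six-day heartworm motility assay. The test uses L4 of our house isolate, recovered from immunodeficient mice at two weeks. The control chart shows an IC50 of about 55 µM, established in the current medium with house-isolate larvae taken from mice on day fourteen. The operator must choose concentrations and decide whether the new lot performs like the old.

1. **Build the series around the charted 55 µM.** An earlier IC50 becomes a poor guide when it comes from cultured larvae and is applied to host-reared ones. Cultured larvae are stunted and can be far more sensitive, so that switch calls for reaching two to three logs higher. Here, both the chart and the test use mouse-reared larvae of the same age, so ordinary bracketing is right. Use vehicle and 10, 20, 40, 60, 80 and 100 µM, adding 200 µM if it dissolves.

2. **Inspect the upper concentrations in complete medium.** Moxidectin dissolves poorly, and precipitation could make a sound lot look weak. Do this before recovering larvae, and record concentrations as nominal.

3. **Give every well the same solvent content.** Include the vehicle wells, so that solvent injury cannot pass for drug activity.

4. **Divide one harvest at random between the two lots.** Testing them together keeps differences between harvests out of the comparison. Discard larvae damaged during recovery. No cultured group is needed, since the rearing method has not changed.

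5. **Count immotile larvae on day six with the lot labels hidden.** Watch each well for the same length of time, because sluggish worms are easily misjudged. Repeat the assay if the vehicle group has lost appreciable motility.

6. **Fit each lot separately.** Use percentage immotile = bottom + (top − bottom) × C/(IC50 + C), with C as concentration. Confirm that the observations span 50%, since the midpoint is otherwise extrapolated. Mark a fit without an upper plateau as approximate, and give only a lower bound if half the larvae are never stopped.

7. **Accept the lot if both estimates meet the chart's usual limits.** If only the new lot fails, remake its stock and retest. If both fail, examine the larvae and medium, which they share.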